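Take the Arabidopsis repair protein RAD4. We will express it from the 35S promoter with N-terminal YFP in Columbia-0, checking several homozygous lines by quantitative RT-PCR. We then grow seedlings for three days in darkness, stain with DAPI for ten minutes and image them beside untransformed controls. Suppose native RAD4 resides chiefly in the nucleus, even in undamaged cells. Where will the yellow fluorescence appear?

A newly made YFP-RAD4 molecule begins in the cytoplasm, where its two domains fold and the fluorophore matures without needing light. At well over 100 kDa, the fusion is too large to diffuse readily through nuclear pores, so its destination depends on RAD4's import signals.

The tag could disturb folding or binding to DNA or partners. To change the image, however, it would have to block import or destabilize the protein substantially. YFP usually folds independently, and nuclear localization signals generally work without a free N terminus. Even a fusion with impaired repair activity would probably enter the nucleus. Strong 35S expression might leave some protein in the cytoplasm, but is unlikely to overwhelm import.

During three days of darkness, the seedling etiolates while continuing to make and import proteins. Transfer to the microscope then brings light, ten minutes in DAPI and some ultraviolet excitation. These could start light signalling or cause a little DNA damage, but RAD4 is already nuclear, and damage would chiefly recruit it to sites within that compartment. The brief handling gives it no evident reason to leave.

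The yellow fluorescence should therefore appear chiefly in nuclei, overlapping the nuclear DAPI signal, with at most a weak cytoplasmic contribution. Untransformed seedlings should lack this nuclear signal and will identify background autofluorescence. Showing that the fusion also functions in repair would require complementation of a rad4 mutant, but the localization prediction does not depend on that.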